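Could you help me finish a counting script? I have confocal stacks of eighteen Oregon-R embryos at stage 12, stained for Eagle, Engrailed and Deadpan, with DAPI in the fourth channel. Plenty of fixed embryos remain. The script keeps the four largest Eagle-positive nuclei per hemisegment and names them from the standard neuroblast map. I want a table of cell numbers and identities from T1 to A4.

Remove the four-cell limit first. At this stage the thorax has five Eagle-positive neuroblasts per hemisegment, so your script discards a fifth of them. The additional cell, provisionally called NB3-4, also takes the map position of NB3-3, which lies one place further out. Your present stains cannot distinguish these two.

1. Stain the spare embryos with Msh in place of DAPI, keeping Deadpan to exclude progeny.
2. Label the posterior Engrailed-positive cells NB6-4 and NB7-3. State whether your totals include abdominal NB6-4, which is a glioblast.
3. Among the remaining Eagle-positive neuroblasts, three thoracic or two abdominal, call the Msh-negative one NB3-3.
4. Call its Msh-positive anterolateral neighbour NB2-4. In the thorax, call its Msh-positive medial neighbour NB3-4.

Both sides of T1 to T3 should total thirty cells. Have the script flag thoracic counts of four, then inspect those for faint or merged nuclei. A1 to A4 provide your control, as they should lack the medial Eagle/Msh double-positive neuroblast.

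Support for the fifth cell is still limited, so hand-score several embryos to learn how often it is detectable.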